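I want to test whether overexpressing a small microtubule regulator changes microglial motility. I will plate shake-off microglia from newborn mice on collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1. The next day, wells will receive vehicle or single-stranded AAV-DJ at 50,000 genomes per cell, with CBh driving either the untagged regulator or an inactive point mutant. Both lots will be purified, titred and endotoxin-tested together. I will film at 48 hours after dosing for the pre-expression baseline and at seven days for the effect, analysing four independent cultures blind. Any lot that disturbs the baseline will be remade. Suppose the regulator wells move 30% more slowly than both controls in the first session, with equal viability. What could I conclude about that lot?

A 30% slowdown against both controls, scored blind across four cultures, would be hard to put down to observer bias or one odd preparation. Equal viability argues against dying cells. Serum, CSF-1 and collagen all influence microglial behaviour, but every well shares them. Microglia can also react to capsids and vector DNA, yet the mutant wells receive the same genome dose and move like the vehicle wells. Testing the lots together makes an endotoxin or titre difference less likely, although some other impurity remains possible.

Blaming an impurity, however, requires that the regulator is not yet acting. Is 48 hours really before expression? A single-stranded AAV genome must become double-stranded before it is transcribed, so expression can take a week or more to peak. But it begins much earlier, often within a day or two in culture, and CBh is a strong promoter. Microglia are difficult to transduce, which might keep early levels low, but nothing in my design measures those levels. Results differ between labs on how well AAV-DJ drives expression in these cells within two days. The protein is untagged, so the movies would give no sign of its arrival, and a modest excess of a microtubule regulator could be enough to change motility.

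If the protein is present by then, I would expect the active version to alter movement, the inactive mutant to resemble vehicle, and viability to stay normal. That is exactly the supposed result. My rule would have me discard a working lot, remake it and see the same slowdown, or eventually accept a weaker lot because it passed. Normalizing to that session would also mislead me, since cells that were 30% slower on both days would appear to show no effect.

I therefore could not conclude that the lot was faulty. Early expression seems the likelier explanation, though the movies alone cannot establish it. I will keep the lot, film the baseline immediately before dosing, and measure regulator protein against vehicle in sister wells for both vectors at 48 hours. That session then becomes my first time point for the effect.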